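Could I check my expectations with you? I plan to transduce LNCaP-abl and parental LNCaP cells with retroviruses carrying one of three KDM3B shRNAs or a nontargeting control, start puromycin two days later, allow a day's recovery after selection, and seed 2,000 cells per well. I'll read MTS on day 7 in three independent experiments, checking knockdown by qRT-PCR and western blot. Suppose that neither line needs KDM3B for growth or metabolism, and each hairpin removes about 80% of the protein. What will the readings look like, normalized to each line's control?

MTS reports the total reducing activity in a well, so it depends on how many live cells there are and how metabolically active each one is. If neither line needs KDM3B for growth or metabolism, removing 80% of it changes neither quantity. Starting from 2,000 cells, knockdown and control wells should therefore reach about the same signal by day 7.

The control cells go through the same infection, puromycin and recovery, and you count and seed after selection, so those stresses should largely cancel. The two lines may grow at different rates and give different raw absorbances, but normalizing each to its own control removes that difference.

Could the hairpins slow growth for some other reason? An shRNA can repress unintended transcripts through its seed sequence, and very high expression can burden the microRNA machinery. For that to change the overall picture, though, at least two of your three would have to be appreciably more toxic than the control. Seed effects depend on sequence, so independent hairpins are unlikely to share the same ones, and the general burden of expressing a hairpin falls on the nontargeting cells too. An individual hairpin can certainly stray, but with all three giving equal knockdown, you would recognize it as the odd one out. Your design already covers this, and it gives me no reason to predict a drop.

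So I expect qRT-PCR to show reduced KDM3B mRNA and the western blot to show about 20% of the control protein level, while the MTS results stay flat. All three hairpins should read close to 1.0, or 100% of control, in both LNCaP-abl and parental LNCaP, with ordinary scatter of roughly 10–15% between experiments and no consistent difference between the lines.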